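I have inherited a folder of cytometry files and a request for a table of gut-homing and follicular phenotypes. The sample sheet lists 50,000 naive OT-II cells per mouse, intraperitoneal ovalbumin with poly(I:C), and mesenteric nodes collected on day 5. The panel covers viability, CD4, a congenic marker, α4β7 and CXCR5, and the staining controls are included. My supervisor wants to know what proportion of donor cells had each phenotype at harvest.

The number of OT-II cells transferred affects the nodal α4β7+ fraction only early in this kind of response. On day 3, mice given 50,000 or more show a larger fraction than mice given 5,000, although I would have guessed the reverse from crowding around dendritic cells. By day 5, the doses give similar values. If these were day 3 files, I would want low-dose nodes for comparison.

The sheet says day 5, and the receptor, adjuvant and route are the ones for which that convergence is known. CXCR5+ and double-positive frequencies have no detectable dose dependence either. I can do an ordinary analysis without requesting more mice or subtracting anything.

First, I will check compensation and look for interruptions in acquisition. Then I will gate lymphocytes, singlets, live cells and CD4 cells, and identify donors by their congenic marker.

Next, I will place the α4β7 and CXCR5 boundaries using the staining controls and apply them consistently. I will record the donor event count for each file so that anyone can see how well each percentage is supported.

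For each mouse, I will calculate 100 × donor cells with the phenotype / all donor cells. I need that for total α4β7+, total CXCR5+ and cells carrying both. The categories overlap, so I will note that they are not meant to sum to 100.

Last, I will give the mean and confidence interval for each phenotype, treating the mouse as the replicate. The caption will state the transfer size, immunization, tissue and day.

My conclusions will concern the nodes at harvest. These files cannot tell me what was circulating earlier or how germinal centers would have developed, and the request does not depend on either. I can start gating this afternoon.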